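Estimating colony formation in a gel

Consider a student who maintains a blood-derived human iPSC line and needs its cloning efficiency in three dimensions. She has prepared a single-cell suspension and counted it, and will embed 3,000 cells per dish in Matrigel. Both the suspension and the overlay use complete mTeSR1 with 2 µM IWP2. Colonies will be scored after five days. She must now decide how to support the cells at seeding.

Most people would start by adding 10 µM Y-27632, and here that is the right choice. The inhibitor can fall short when single pluripotent cells are sparsely embedded in an albumin-free medium such as Essential 8. In that setting, supplying 1% serum albumin with it can bring survival close to that obtained with 10% CloneR. This student, however, uses mTeSR1, which already contains albumin, so there is no omission to correct.

She should resuspend the cells in her medium with Y-27632, mix them with an equal volume of Matrigel, and allow 30–60 minutes at 37°C for gelling. She then adds 3 mL of the same medium and keeps IWP2 present at every feed. On day 5, she divides the colony count by 3,000 and multiplies by 100, reporting the percentage for replicate dishes together with the culture conditions.

The question would need revisiting if she moved to Essential 8. Even there, experience with added albumin varies between laboratories, and she would confirm its value by seeding dishes with and without it.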